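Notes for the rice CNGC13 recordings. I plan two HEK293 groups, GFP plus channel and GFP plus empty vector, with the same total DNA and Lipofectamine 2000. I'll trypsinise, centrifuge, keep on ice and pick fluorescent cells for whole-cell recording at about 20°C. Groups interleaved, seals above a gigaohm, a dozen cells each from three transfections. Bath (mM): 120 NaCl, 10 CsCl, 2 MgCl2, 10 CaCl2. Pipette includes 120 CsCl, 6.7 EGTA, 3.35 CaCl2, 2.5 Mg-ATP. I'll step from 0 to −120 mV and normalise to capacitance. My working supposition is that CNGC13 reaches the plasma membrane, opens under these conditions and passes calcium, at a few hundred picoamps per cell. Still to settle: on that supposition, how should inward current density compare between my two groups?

The main thing to weigh is whether HEK293 background could rival your expected signal. These cells have their own cation and chloride conductances, and transfection or trypsinisation can make some leaky. Both groups share the lipid, DNA load, GFP and handling, though, and interleaving spreads any drift between them. Your solutions help too: caesium suppresses potassium currents, magnesium and Mg-ATP restrain TRPM7, and half-loaded EGTA holds free calcium at roughly 100–200 nM near pH 7.2, too low to activate much calcium-dependent current.

Seal leak deserves a quick calculation. At −120 mV, a 1 GΩ seal passes up to about 120 pA, whereas 5 GΩ passes about 24 pA. Marginal seals will therefore add scatter, but to mimic or mask a few hundred picoamps they would have to be consistently much worse in one group. Nothing here makes that likely, and your recorded seal resistances will show it.

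On your supposition, the CNGC13 group should have clearly greater inward current density, with the gap widening towards −120 mV. As a rough estimate, 200–400 pA in a 15 pF cell adds about 13–27 pA/pF of inward current, against a few pA/pF in well-sealed empty-vector cells. The design supports that comparison as it stands. With 120 mM sodium in the bath, describe the difference as CNGC13-dependent inward current, since assigning calcium's share would take ion substitution.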